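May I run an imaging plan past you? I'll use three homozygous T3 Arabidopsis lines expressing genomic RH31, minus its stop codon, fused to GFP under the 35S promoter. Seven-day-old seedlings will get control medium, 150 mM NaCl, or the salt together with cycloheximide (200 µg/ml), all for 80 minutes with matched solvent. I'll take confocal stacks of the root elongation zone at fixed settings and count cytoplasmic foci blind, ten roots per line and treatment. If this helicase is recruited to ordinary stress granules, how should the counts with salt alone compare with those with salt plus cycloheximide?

Let's start with what we count, which is any spot where GFP is concentrated above the surrounding cytoplasm. Stress granules need mRNA released from polysomes. Salt promotes that release, while cycloheximide holds ribosomes on the message. At 200 µg/ml it should act quickly enough in roots to work when added with the salt.

Could the tag make spots by itself? GFP is highly soluble and normally stays diffuse at this salt level. To mimic our result, its clumps would have to be both salt-induced and cycloheximide-sensitive, which is unlikely. Nor should 80 minutes without translation remove much existing fusion protein. If RH31 were not recruited, we would see diffuse signal, or overexpression aggregates largely indifferent to the drug.

Could the spots be P-bodies? These also shrink with cycloheximide, so we would need colocalization with a marker such as PAB2 or UBP1b to establish identity. That limits what we can claim, but leaves our prediction intact.

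If RH31 enters ordinary stress granules, we should see many cytoplasmic foci with salt alone and far fewer with salt plus cycloheximide, close to the control medium count. The direction should hold in all three lines, even if absolute counts vary with expression.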